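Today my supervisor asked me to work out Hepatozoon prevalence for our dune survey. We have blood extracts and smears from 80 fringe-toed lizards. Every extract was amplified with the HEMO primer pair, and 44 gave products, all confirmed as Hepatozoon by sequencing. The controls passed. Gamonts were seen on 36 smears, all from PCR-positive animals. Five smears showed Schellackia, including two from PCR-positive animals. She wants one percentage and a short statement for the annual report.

A quick tally would undercount Hepatozoon if it treated eimeriorinid reads from HepF300/HepR900 as Hepatozoon negatives. Those primers favor parasites such as Schellackia in mixed infections, and the resulting trace can look perfectly clean. With Schellackia on our slides, it is worth checking whether that could apply.

It doesn't, because every extract was tested with the HEMO pair. These primers are hemogregarine-specific, so Schellackia is not competing for them. This is the very assay I would have used to resolve a doubtful animal, and I can score it in the ordinary way.

1. I check the basis for the calls. The material was blood, the controls passed, and all 44 products were verified by sequence.

2. I cross-tabulate PCR against microscopy. There are 36 animals positive by both, eight by PCR alone, none by smear alone and 36 by neither.

3. I accept every verified positive. The eight without visible gamonts count, since smears miss light infections. The total stays at 44.

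4. I score the five Schellackia carriers by their own HEMO results. Two are co-infected. The other three already have a negative independent molecular test, so they are "Hepatozoon not detected" and need no rerun.

5. I divide positives by animals tested, giving 44/80 = 55%. No animals are unresolved, so I have no range to add for them.

6. I describe this as detected prevalence. Conventional PCR can miss very light infections, and qPCR might raise the figure. Sparse Schellackia can also escape microscopy, so the two co-infections are a minimum.

My statement for the report will read: "Hepatozoon was detected in 44 of 80 lizards (55%) by hemogregarine-specific PCR of blood, confirmed by sequencing. Schellackia was seen on smears from five animals, two of which also tested positive for Hepatozoon."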